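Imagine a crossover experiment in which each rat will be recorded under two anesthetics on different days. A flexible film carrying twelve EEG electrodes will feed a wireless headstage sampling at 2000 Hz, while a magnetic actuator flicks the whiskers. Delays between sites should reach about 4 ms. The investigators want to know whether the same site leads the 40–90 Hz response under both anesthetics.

Data like these arise when each flick sends a volley to the cortex, and activity reaches neighboring sites milliseconds later. Cutting the recording around the flicks yields many similar, densely sampled trials.

**1. Why not fit one adaptive model to all the trials in a session?**

In whisker-evoked rat EEG at 1000–2000 Hz, a jointly fitted General Linear Kalman Filter with typical constants fails to set the driver apart from the runner-up. Expect that with this headstage too. The model may fit excellently, so an unclear ranking could be mistaken for an anesthetic effect. Overfitting of the extra lags is the favored explanation, but an update destabilized by nearly redundant lags and trials remains possible.

**2. What should the investigators do?**

They should keep the full rate and multiply it by the longest delay to get the order, here eight. With both adaptation constants at 0.02, they should filter each trial alone, compute its squared partial directed coherence, and average within the session. They can then rank sites by 40–90 Hz outflow under each anesthetic. Finally, they should compare peak latencies with known physiology, since single-trial fits adapt slowly and time peaks less accurately.

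**3. When would a joint fit be justified?**

If timing became crucial, they could downsample to 500 Hz with antialiasing and fit jointly with two lags and constants of 0.02–0.05. Stopping at 1000 Hz is insufficient, as is trimming lags at 2000 Hz.

To justify joint fitting at full rate, they would run both strategies on recordings with a known driver and bootstrap its outflow lead over the runner-up across rats. Joint fitting needs a 95% interval above zero and plausible latency, and false connections may still remain. Failing that, they would use single-trial fitting if it passed, or revisit preprocessing, order and constants. This tests whether the driver is hidden without revealing why.

Their present question concerns which site leads, so they should fit trials separately and average.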